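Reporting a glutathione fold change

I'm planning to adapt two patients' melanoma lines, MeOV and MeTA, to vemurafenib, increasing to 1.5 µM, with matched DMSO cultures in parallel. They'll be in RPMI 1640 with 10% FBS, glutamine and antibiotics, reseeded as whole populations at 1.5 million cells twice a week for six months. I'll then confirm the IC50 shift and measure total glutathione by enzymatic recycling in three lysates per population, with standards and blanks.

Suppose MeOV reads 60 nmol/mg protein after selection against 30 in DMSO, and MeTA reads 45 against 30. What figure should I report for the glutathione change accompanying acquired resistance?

Let's follow a cell through the six months. Twice a week it is detached, transferred and reseeded with 1.5 million others, about fifty times in all. That population is large enough to make random drift at passage minor. Its DMSO counterpart experiences the same medium, handling and time in culture, so general adaptation to the flask is largely covered by our comparison.

Could it be displaced by a foreign cell during those transfers? A resistant intruder would have an advantage under drug, but we would need an actual handling error followed by substantial takeover. Nothing here points to that, whereas adaptation to gradually increasing vemurafenib is ordinary melanoma behaviour. An endpoint STR profile is sensible housekeeping, and we have no reason to discount the numbers in the meantime.

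Now we take our cell to harvest. Its glutathione responds to fresh cystine, crowding and time spent waiting in buffer, so we want both arms at similar density and time since feeding, and lysed promptly. With that ordinary care, handling is unlikely to produce a 50–100% difference. Some oxidation during preparation matters little because the recycling assay counts both reduced and oxidised forms. If our cell is still in vemurafenib, it is in the maintained resistant state that we want to describe, and we should state that condition.

So we divide each selected population by its own control: 60/30 for MeOV and 45/30 for MeTA. Once the IC50 shifts are confirmed, we report that total glutathione per mg protein was 2.0-fold that of matched DMSO cells in MeOV and 1.5-fold in MeTA, increases of 100% and 50%. We give each its own lysate variability and summarise them as a 1.5- to 2-fold rise accompanying resistance in these two selected populations.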